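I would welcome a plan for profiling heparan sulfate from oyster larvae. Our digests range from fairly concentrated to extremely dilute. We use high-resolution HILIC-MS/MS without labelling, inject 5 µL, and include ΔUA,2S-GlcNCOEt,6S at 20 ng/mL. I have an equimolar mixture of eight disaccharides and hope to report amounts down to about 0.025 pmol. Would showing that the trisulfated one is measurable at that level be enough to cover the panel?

Validating with the most fragile compound is common, but it overlooks background from the internal standard. You inject about 0.17 pmol of that standard, seven times your target amount, and its contribution stays fixed as the analytes dwindle. Its closest relative, ΔUA,2S-GlcNAc,6S, can consequently need something like ten times more material than the rest. The evidence is slim and the mechanism unsettled, so test your own system. The first step matters most.

1. Ahead of any strong standards, run solvent and replicate blanks containing just the spike. Examine the transitions of all eight analytes.

2. Try several spike concentrations. Any background that rises in proportion comes from the standard.

3. Compare that peak with authentic analyte. The same retention and fragment ratios point to an impurity, which resolution cannot remove, so reduce the spike or replace the lot or standard. Elution with the internal standard points to co-isolation or in-source products, so adjust the isolation window, fragments or gradient.

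4. Settle on the lowest spike giving precise areas, and use that final concentration throughout.

5. Define R as summed analyte fragment area over internal standard area. Plot it against amount, with several levels from 0.025 to 0.25 pmol, and look for a plateau or positive intercept before subtracting anything.

6. Take s as the standard deviation of R in the spiked blanks. Estimate the detection limit as 3.3s/slope and the quantification limit as 10s/slope, then verify both with replicate low standards.

7. If you calibrate at one level, keep it well above background and use amount = calibrant amount × (R_sample − R_blank)/(R_calibrant − R_blank). Call these results semi-quantitative, and list signals indistinguishable from the blank as not detected.

8. Dilute one larval digest at constant spike. Suspect background in any disaccharide whose percentage climbs.

Repeat these checks whenever the lot, spike or instrument changes. If the spiked blanks are clean but sensitivity is poor, turn to sulfate loss, adducts, adsorption and matrix suppression.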